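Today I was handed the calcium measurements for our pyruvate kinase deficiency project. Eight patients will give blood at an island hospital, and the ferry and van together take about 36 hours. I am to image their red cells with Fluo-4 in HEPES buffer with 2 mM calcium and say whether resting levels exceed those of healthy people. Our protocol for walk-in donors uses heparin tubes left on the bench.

Red cells keep calcium low only while they have ATP and a tight membrane, and they go on spending fuel inside the tube. After 36 warm hours in heparin, even normal cells could read high. My patients already struggle to make ATP, so the trip might exaggerate the difference I'm looking for.

I'll ask for citrate-phosphate-dextrose-adenine (CPDA), drawn to the fill line and held at 4°C throughout, with a spacer against the ice packs and healthy blood in the same cooler. Slowed pumps and chelated plasma seem an acceptable price, because the cells get calcium and glucose back during washing and loading. I'll find when the signal flattens and always image then.

I also need percent hemolysis, 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin, in case the sickest cells vanish.

Other groups have had mixed results, and extra glucose may not rescue faulty glycolysis. So first I'll compare fresh patient and control blood with chilled, periodically shaken portions at 24, 48 and 72 hours. If the drift rivals my expected effect, the patients will have to come here.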